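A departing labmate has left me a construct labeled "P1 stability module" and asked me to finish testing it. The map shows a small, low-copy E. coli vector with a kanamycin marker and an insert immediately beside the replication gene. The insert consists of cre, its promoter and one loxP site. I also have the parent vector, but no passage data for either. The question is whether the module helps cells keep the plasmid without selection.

My first priority is to establish that the parent vector is lost rapidly in our host, because otherwise even a useful module will show no advantage.

The P1 label did make me pause. P1 also has a type IA partition system, whose ParB can spread from parS and silence adjacent genes. Testing that on such a small backbone would call for flanking lac operators together with plasmid-borne lacIq, so that abundant LacI could bar the way. This map contains only cre and loxP, however. Cre separates plasmid dimers by site-specific recombination and does not spread along DNA, so I have nothing to redesign.

I'll take three colonies of each strain, grow them with kanamycin, and then carry them through four thousandfold dilutions without it. Samples from generations 0, 20 and 40 will go onto drug-free plates. Patching those colonies onto kanamycin will tell me what fraction still carry the plasmid. The difference between the construct and its parent will answer the question directly.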